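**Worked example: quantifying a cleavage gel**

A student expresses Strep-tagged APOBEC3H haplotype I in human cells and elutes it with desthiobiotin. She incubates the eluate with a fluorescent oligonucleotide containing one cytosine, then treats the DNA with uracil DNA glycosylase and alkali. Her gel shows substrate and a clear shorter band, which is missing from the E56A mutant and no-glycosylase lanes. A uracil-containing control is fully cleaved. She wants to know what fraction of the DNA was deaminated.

The shorter band arises when cytosine becomes uracil, glycosylase removes that base, and alkali breaks the strand. An eluate can give a false negative when haplotype I is made as a GST fusion in insect cells, so that construct is assayed on freshly washed glutathione beads. This student's protein is Strep-tagged, comes from human cells and is plainly active in solution, with sound controls. She should therefore analyse the gel as usual, subtracting background from both bands and reporting product/(product + remaining substrate).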